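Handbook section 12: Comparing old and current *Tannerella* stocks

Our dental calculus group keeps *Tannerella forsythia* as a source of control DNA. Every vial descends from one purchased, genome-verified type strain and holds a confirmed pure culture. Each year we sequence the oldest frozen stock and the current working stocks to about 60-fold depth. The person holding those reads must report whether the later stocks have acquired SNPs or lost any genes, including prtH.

1. Check where the DNA came from, because this decides the workflow. Ancient calculus often holds *Candidatus* Tannerella abscondita, which aligns to *T. forsythia* yet lacks prtH and forsylisin, and so resembles a less virulent ancestor. Such material needs de novo assembly and average nucleotide identity before a reference is picked. These vials contain one verified strain, so proceed directly to mapping.

2. Trim the reads and align them to that strain's published genome. It is the right reference because every stock descends from it.

3. Remove duplicates and mask repeats before calling SNPs, since duplicated or ambiguously placed reads can support false variants.

4. Compare each working stock with the oldest vial. Variants shared by all of them probably predate our handling or reflect reference errors.

5. Measure coverage across each gene and inspect any gaps. Reads joining the two flanks distinguish a real deletion from a poorly sequenced stretch.

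6. Report supported differences as changes within the strain, since no second species is present to supply them.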